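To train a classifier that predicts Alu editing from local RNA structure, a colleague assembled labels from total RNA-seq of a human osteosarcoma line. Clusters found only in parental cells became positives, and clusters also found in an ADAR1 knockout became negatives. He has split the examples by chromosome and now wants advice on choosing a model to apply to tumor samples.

Taking negatives from an ADAR1 knockout is customary, but it can fill the negative class with real editing. Even outside neural cells, ADAR2 can support close to half of clustered Alu editing, distributed over most edited transcripts and concentrated in introns. Any model trained on these labels may learn that edited introns are artifacts.

He should repair the labels before choosing a model. That means sequencing an ADAR1/ADAR2 double knockout and computing E = G/(A+G) over the parental clusters. Positives satisfy 1 − E(double)/E(parental) ≥ 0.85, and negatives remain essentially unchanged. Intermediate and poorly covered clusters stay out of training. The single knockout supplies a separate annotation for ADAR1 dependence.

If that line is unavailable, reproducibly reduced clusters can serve as ADAR1-dependent positives. Persistent ones must remain unlabeled unless a genomic variant or misalignment accounts for them.

Not every lab finds substantial residual editing. He can test his own cells now by calling clusters in the existing knockout and seeing whether A-to-G exceeds the C-to-T and G-to-A controls.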